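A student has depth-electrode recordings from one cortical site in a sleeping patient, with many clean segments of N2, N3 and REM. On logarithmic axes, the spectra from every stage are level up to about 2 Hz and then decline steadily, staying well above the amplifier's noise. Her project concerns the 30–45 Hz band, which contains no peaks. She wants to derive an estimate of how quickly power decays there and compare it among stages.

Most people would regress log power on log frequency, and we can derive whether that recovers the decay exponent.

Field potentials sum many brief currents. Fluctuations slower than those currents have roughly equal power, while faster ones are attenuated. A convenient description is P(f) = A/(f₀^χ + f^χ), where f₀ marks the bend. Taking logarithms and differentiating gives

d log P / d log f = −χ / [1 + (f₀/f)^χ].

When f₀ lies within or near the fitted band, moving it changes the slope even at constant χ. This is why 1–45 Hz intracranial sleep comparisons usually need the bend estimated explicitly.

Here, however, f₀ is about 2 Hz in every stage, and the band begins at 30 Hz. For χ = 2, the denominator is at most 1 + (2/30)², or about 1.004, and larger exponents bring it closer to one. The slope is effectively −χ.

The student should therefore fit log10 P = b − χ·log10 f over 30–45 Hz in each segment and compare χ among stages. Ordinary regression answers her question.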